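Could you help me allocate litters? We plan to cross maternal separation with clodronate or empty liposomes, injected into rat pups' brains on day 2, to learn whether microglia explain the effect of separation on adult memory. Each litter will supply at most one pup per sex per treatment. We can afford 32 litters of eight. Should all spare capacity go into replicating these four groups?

Littermates inflating a group's size would be the usual worry, but your sampling prevents that. I'm more interested in the fact that your reference animals also get a brain intervention. If a supposedly neutral treatment perturbs the system being studied, it may change how that system takes a second insult, and replication only measures the mixture more precisely.

Microglia swallow empty liposomes and, at this age, can change shape in response. It's possible, though unproven, that separation impairs memory only alongside that challenge or the anesthesia and injection. Clodronate would remove the cells responding to both, giving you a convincing rescue of a deficit that separation alone never produces.

Spend the capacity on saline and uninjected groups. Assign sixteen litters to each rearing condition and, where possible, keep four pups of each sex, one per treatment. Saline against uninjected tests the procedure, and empty liposomes against saline tests the vehicle. Estimate the separation effect within each treatment and sex, with litter in the model. Then check whether 32 litters is enough by calculating power for the differences between those effects.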